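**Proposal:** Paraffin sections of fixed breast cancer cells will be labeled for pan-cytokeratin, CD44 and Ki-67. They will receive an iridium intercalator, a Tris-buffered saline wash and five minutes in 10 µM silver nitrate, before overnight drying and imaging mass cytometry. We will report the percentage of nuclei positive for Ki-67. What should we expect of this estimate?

**Review:** The denominator depends on one stain surviving the application of another. Stains chosen for their distinct signals may still precipitate together, leaving objects that software counts as readily as real structures.

Any such object that passes for a nucleus and lacks Ki-67 will enlarge your denominator. I would expect the estimate to err low, by an unknown amount, making the cells seem less proliferative.

Your sequence carries exactly this risk: silver nitrate after an iridium intercalator can produce flakes containing both metals at the concentration you propose. Nobody has established why. Please delete the silver step, since ignoring its channel would leave the false iridium behind. After ten minutes in intercalator, wash for five minutes in Tris-buffered saline, dip in doubly distilled water and dry overnight. Take the cell outlines from an average of the scaled pan-cytokeratin and CD44 channels.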